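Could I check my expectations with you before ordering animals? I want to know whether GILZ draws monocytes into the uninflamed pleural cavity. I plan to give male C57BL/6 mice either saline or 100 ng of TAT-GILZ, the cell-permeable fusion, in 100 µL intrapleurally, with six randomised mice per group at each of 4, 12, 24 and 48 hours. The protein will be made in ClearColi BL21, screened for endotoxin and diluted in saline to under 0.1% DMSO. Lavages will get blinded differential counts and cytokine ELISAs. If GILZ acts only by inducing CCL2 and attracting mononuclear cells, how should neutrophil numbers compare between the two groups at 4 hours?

The saline control matches the needle and the volume, so any extra neutrophils would have to come from something in the protein preparation. TAT is cationic and can disturb membranes, but 100 ng of fusion is roughly 5 pmol, or 50 nM as injected. That is far below the micromolar levels at which irritation becomes plausible. DMSO below 0.1% is also negligible.

The expression host deserves a closer look. ClearColi makes lipid IVA, which does not activate human TLR4 but does stimulate the mouse receptor. A human TLR4 reporter would therefore miss it, whereas a Limulus assay detects it. At 1 EU/µg or less, your dose would carry at most 0.1 EU, roughly 10 pg of standard endotoxin, which is unlikely to recruit appreciable numbers of neutrophils. Just make sure that your screen is Limulus-based or uses mouse cells.

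If GILZ acts only through CCL2 and mononuclear recruitment, neutrophil numbers at 4 hours should be low and similar in both groups, with perhaps a small shared rise from the injection. CCL2 may already be elevated, with mononuclear cells accumulating later. Compare absolute counts, since extra monocytes would lower the neutrophil percentage.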